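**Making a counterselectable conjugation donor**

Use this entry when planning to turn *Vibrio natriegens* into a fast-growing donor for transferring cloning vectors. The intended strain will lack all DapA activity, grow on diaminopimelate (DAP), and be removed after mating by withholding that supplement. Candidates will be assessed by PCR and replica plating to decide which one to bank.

1. Test feeding before committing. Removing the last Asd or active aspartate kinase yields no mutants despite DAP, for unknown reasons. Evidence is limited to one strain, and dapA remains an open question.
2. Attempt the final deletion in complemented cells alongside empty-vector cells fed DAP, lysine, threonine and methionine, because failed feeding otherwise resembles failed editing.
3. If neither yields mutants, check editing and expression, since complementing first is itself unproven here.
4. Bank only PCR-confirmed, DAP-dependent mutants as donors, because complemented ones still make DAP and would escape counterselection.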